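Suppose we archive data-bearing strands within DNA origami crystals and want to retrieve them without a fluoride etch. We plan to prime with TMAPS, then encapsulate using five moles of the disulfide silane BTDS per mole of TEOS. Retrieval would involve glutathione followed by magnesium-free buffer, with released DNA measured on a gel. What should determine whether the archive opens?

Release requires a broken network, and glutathione cuts only disulfides. Opening therefore depends on the network actually deposited. This blend leaves crystal coatings that won't dissolve, I think because TEOS reacts first and largely excludes BTDS.

It follows that we should keep TMAPS and eliminate TEOS. Prime crystals for 30 minutes at 4°C, add BTDS, warm gradually to 21°C and shake, finishing at 24 hours. Since laboratories disagree about blends, compare both coatings with and without glutathione, then withdraw magnesium. We will build the archive with BTDS alone, once it proves to open only after reduction.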